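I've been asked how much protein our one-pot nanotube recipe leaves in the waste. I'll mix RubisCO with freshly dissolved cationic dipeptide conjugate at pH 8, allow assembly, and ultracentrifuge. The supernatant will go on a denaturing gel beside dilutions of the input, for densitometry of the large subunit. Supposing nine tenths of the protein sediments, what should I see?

The enzyme will be sharing a solution with unassembled building blocks, and those can suppress catalysis even when the completed structure doesn't. With RubisCO and this kind of peptide, inhibition is likely. If I were tracking the enzyme by activity, I could mistake inhibited protein for missing protein.

But a denaturing gel counts polypeptide, and an inhibited molecule gives the same band as a working one. The question also concerns this particular recipe, so I'll run it unchanged. I'll load equivalent volumes, keep the standards within the stain's linear range, and expect a supernatant band about a tenth as strong as the undiluted input.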